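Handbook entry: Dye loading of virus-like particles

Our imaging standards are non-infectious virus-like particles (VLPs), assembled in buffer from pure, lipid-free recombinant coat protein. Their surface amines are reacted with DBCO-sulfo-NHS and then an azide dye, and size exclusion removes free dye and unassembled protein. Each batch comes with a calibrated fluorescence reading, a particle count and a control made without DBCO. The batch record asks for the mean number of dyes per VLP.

The usual calculation divides dye by particles, which misleads when enveloped VLPs co-purify with extracellular vesicles, because a vesicle minority can take nearly all the label. These particles are assembled from lipid-free protein, so there are no vesicles and the usual calculation holds.

1. Subtract the control without DBCO, because some dye lingers without reacting.
2. Convert fluorescence to dye molecules per millilitre, so that the units match the particle count.
3. Divide by particles per millilitre and record the result as mean dyes per VLP, since VLPs are the only particles present.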